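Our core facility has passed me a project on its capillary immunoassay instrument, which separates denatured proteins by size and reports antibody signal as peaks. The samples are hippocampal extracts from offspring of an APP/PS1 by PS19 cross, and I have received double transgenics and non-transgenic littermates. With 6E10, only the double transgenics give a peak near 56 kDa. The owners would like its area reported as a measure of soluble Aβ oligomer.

Normally I would accept a peak missing from non-transgenic littermates as APP-derived and integrate it. The flaw is that those littermates also lack human tau. On conventional blots, lysate from tau-only PS19 mice can give a 6E10 band around 55 kDa, possibly because the antibody binds tau. A capillary still relies on size and the same antibody, so my whole peak could be misassigned.

What I need most is tissue from the littermates that inherited tau without APP. The cross should already have produced them. My plan is as follows.

1. I will extract tau-only hippocampus at the same age, with the same buffer, and load equal protein in the same run as the double transgenics.
2. I will add APP/PS1-only littermates, non-transgenic littermates and synthetic Aβ, so I can see which transgene the peak follows.
3. I will run each lysate, including the tau-only one, with secondary alone, because mouse IgG heavy chain migrates nearby. Passing that test would not exclude tau.
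4. I will probe parallel capillaries for total human tau. Apparent sizes can shift between gels and capillaries, so I will compare positions within this run. A flat control trace is reassuring only if that extract has at least as much tau as the double transgenics.

A peak in tau-only tissue cannot be human Aβ. If it needs the primary antibody, is absent from non-transgenics and lines up with tau, I will suspect cross-reaction and keep the matching peak out of the oligomer figures until it is identified. I will not subtract areas, since tau levels may differ between genotypes.

The evidence behind this concern is slight and comes from gels, with tau unconfirmed as the source. To check it here, I will compare tau-depleted with mock-depleted extract and see whether Aβ40 or Aβ42 end-specific antibodies recover the peak.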